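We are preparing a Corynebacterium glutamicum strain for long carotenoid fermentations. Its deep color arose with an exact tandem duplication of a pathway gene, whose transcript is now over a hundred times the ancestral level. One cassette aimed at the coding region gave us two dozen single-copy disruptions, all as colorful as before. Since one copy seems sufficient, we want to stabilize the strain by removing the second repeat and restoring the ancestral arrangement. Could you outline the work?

Hold the deletion until you know which copy those mutants lost. A cassette that fits both repeats may be recovered almost entirely in one. If all your insertions sit in the first, you could be about to remove the source of the color. Doubling a gene explains roughly double the transcript, so your much larger excess makes this a real concern.

1. Run two PCRs per mutant with a shared primer downstream of the insertion site. Anchor one reaction upstream of the duplication and the other across the junction. Record which product grows by the cassette's length, and check that both repeats remain.
2. If both mutant classes exist, compare their pigment yields.
3. If second-copy mutants are missing, look for an active gene reading across the junction without a terminator. Compare reporters with no promoter, the native promoter, and the junction plus that promoter, watching for growth defects.

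If the junction boosts expression, design the stable strain to keep it attached to the remaining copy. Reporter evidence is indirect, so verify pigment yield in the finished strain before scaling up.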